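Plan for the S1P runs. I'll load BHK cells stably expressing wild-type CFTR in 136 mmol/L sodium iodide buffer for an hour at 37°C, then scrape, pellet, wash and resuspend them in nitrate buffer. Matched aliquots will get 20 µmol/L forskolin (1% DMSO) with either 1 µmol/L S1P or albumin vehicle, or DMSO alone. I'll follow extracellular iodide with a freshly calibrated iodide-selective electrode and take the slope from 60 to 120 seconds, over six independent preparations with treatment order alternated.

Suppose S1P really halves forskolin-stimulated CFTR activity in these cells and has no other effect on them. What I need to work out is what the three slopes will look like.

Iodide efflux works when cells hold their iodide until stimulated and CFTR then provides the main way out. The classic assay uses attached monolayers, so the question is whether your scraped suspension keeps those properties. Scraping will damage some cells, and other anion pathways will pass some iodide. However, torn cells lose most of theirs during the wash, and BHK cells have little native cAMP-activated anion conductance compared with stably expressed CFTR. The remaining leak is shared by matched aliquots and measured by your DMSO control. It would have to drain most of the load or swamp the forskolin response to spoil the comparison, which is unlikely with prompt handling. Since S1P has no other effect here, it cannot change that background.

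The assay also relies on enough iodide remaining inside during the measurement. Forskolin-treated cells empty fastest, so depletion would make the inhibition look smaller. As a rough illustration, if they lose 10 to 20% of their load per minute, halving the rate constant gives 54 to 58% of the slope in your window. Erasing the difference would require them to lose about 60% per minute from the moment of addition. Forskolin takes tens of seconds to act, so your early window should catch efflux near its peak, and I would expect only modest compression. Severe depletion would be obvious as a trace flattening before 120 seconds.

You should see a shallow positive slope with DMSO, the steepest with forskolin plus vehicle, and an intermediate one with forskolin plus S1P, about halfway between them or slightly higher. Take the slopes after converting voltage to iodide concentration. If DMSO gives 1 and forskolin gives 5 in arbitrary units, expect about 3 with S1P. It is the increment above DMSO that roughly halves, so the raw S1P slope will be more than half the forskolin slope.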